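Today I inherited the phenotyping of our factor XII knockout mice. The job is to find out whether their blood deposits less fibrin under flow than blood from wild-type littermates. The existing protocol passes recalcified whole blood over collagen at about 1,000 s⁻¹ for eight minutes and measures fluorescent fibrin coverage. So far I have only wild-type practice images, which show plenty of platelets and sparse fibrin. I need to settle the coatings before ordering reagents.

With wild-type fibrin this sparse, knockouts could look normal. My main surface should be collagen plus immobilised tissue factor, with plain collagen upstream. Tissue factor raises fibrin without necessarily bypassing factor XII, so the absolute deficit may be larger there. I will calculate wild-type minus knockout coverage on each coating and keep both baselines visible. This reasoning comes from limited human evidence, and laboratories disagree. I will therefore first check that corn trypsin inhibitor, which blocks factor XIIa, reduces wild-type fibrin, and retune the tissue factor if it does not.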